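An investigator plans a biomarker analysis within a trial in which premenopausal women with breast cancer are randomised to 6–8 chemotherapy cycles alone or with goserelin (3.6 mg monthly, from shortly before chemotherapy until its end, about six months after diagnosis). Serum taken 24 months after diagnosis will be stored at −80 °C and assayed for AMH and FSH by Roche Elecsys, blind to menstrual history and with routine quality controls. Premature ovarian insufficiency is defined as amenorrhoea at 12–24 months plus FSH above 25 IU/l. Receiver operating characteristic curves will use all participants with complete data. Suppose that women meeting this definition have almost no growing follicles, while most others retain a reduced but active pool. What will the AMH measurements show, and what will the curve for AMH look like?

AMH comes from the granulosa cells of small growing follicles and clears from blood with a half-life of roughly a day. A sample at 24 months therefore reflects the follicles growing at that time.

One possible concern is lingering treatment suppression, since both goserelin and chemotherapy can lower AMH without permanent ovarian failure. However, a goserelin depot lasts about a month, pituitary function generally recovers within a few more, and surviving primordial follicles replenish the growing pool over roughly six to twelve months. About eighteen months will have passed, so temporary suppression should contribute little. Any follicles preserved by goserelin would change how many women develop insufficiency without changing what AMH means.

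The more relevant limit is the assay floor. Pretreatment concentrations of roughly 5–20 pmol/l may fall by 90–95% or more, leaving perhaps 0.2–2 pmol/l in women with continuing activity. Elecsys detects about 0.07 pmol/l, so these values are around three to thirty times its limit, although precision is poorer at the bottom. Separation would collapse only if most women with active ovaries also fell below that limit. Under the stated supposition, this should affect a minority, particularly older women still menstruating with very few follicles.

AMH should therefore be undetectable or barely detectable in nearly all women with insufficiency, and low but measurable in most others. With low AMH counted as positive, the curve will lie well above the diagonal, reaching high sensitivity at a threshold near the detection limit. Tied undetectable results will produce a straight initial segment, and unaffected women within that tie will limit specificity. As a rough illustration, if all affected women and 20–30% of the others have undetectable AMH, sensitivity will be about 100%, specificity 70–80%, and the area under the curve about 0.85–0.90.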